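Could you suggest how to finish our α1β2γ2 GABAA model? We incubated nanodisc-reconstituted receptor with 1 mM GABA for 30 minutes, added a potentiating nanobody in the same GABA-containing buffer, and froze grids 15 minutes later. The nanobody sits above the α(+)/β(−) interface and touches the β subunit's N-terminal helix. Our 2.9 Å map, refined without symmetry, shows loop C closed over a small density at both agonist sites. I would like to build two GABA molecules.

Go ahead and build both. A remote potentiator is a concern for occupancy when it reaches the receptor before agonist, because it may close the contacted subunit's pocket while that pocket is still empty. Your receptor spent half an hour in saturating GABA before meeting the nanobody, and GABA stayed present throughout. The pockets were free to fill, so the ordinary reading of your two densities is appropriate.

1. Fit a GABA-bound receptor model and the nanobody, then adjust loop C and the pocket side chains to your map.
2. Place GABA in the density at each β(+)/α(−) site and refine in real space with suitable ligand restraints.
3. Perform the routine checks on ligand fit, clashes, hydrogen bonds and local resolution, and confirm that the densities appear in both half maps.
4. Report the concentrations, mixing sequence and incubation times in your methods, and show each ligand's density in a figure.

You need no additional grids for this assignment. Describe the structure as the nanobody complex with two bound GABA molecules.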